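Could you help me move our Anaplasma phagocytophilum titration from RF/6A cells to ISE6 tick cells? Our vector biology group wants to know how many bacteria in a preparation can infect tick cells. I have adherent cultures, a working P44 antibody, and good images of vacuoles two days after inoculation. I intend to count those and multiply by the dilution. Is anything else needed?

First find out when your tick cells start releasing bacteria. A vacuole represents one infectious unit only until vacuoles begin emptying and seeding new ones. In RF/6A cells that starts near 18 h, and counts at 26 h can be severalfold low. Those timings may not apply to ISE6.

1. Infect a pilot culture and wash away the inoculum. Transfer supernatant hourly onto fresh cells, then stain those for P44. The first sample carrying new infectivity marks the onset of release.
2. Infect duplicate twofold dilutions. About two hours before that onset, add chloramphenicol to 105 µM and keep it there. It stops the bacterial protein synthesis needed for exocytosis.
3. Try fixing eight hours later, mirroring the RF/6A schedule of treatment at 16 h and fixation at 24 h.
4. Count vacuoles positive for DAPI and P44. Titer is mean count per field × fields per well × fold dilution ÷ ml inoculated, where fields per well is well area divided by field area.

The block needs validating in tick cells. Confirm that vacuoles are countable at treatment, remain full and separate, and halve in number with each dilution.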